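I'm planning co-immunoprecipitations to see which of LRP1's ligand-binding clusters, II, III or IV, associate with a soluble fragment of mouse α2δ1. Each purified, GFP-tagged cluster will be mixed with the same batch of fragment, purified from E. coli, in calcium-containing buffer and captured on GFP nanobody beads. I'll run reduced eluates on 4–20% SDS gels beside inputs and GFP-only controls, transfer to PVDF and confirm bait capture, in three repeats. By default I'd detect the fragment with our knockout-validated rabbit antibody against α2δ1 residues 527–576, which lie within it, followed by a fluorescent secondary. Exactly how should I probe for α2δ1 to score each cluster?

The probe has to report the same fragment equally well in every eluate, without detecting anything else that comes off the beads. Residues 527–576 lie within the fragment, and one batch is used throughout, so the epitope is identical across comparisons. A bound cluster might cover it in solution, but reduction and SDS separate the partners before the antibody is applied. Lack of glycosylation in E. coli is unlikely to hinder recognition of this sequence, and the input lanes test that directly.

A false band could come from the capture reagent, as happens when a secondary detects eluted IgG chains. Nanobody beads release no such chains. Cross-reaction with an abundant bait is also improbable, since the antibody is knockout-validated, the clusters are unrelated to α2δ1, and the GFP-only lane covers the tag. Fragment that precipitates or sticks to the beads would appear in that control too.

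A false negative could come from poor bait recovery or from calcium loss, which disables LRP1's ligand-binding repeats. Bait capture is already being confirmed, and calcium is in the buffer. A bacterial fragment may bind differently from native α2δ1, but the stated question concerns the fragment, and another probe would not alter that limit.

There is therefore little risk that the default detection will mislead, and it can go ahead as usual. Block the PVDF, apply the rabbit antibody at its validated dilution, follow with fluorescent anti-rabbit secondary and image below saturation. Quantify the band that migrates with the input fragment, and score a successfully captured cluster as associating when that signal consistently exceeds the GFP-only control across the three repeats.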